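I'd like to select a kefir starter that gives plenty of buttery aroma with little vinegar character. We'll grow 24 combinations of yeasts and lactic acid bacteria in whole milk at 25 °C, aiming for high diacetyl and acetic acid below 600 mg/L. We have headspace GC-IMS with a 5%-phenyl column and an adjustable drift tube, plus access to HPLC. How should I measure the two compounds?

You'll be selecting for one substance and against another that may register in the same place. Whenever wanted and unwanted signals can be confused, a screen risks throwing out its best candidates.

Diacetyl can coincide with one acetic acid peak, and ethyl acetate from yeast with two more. Your most aromatic culture could thus look the most vinegary. An unsuitable one might also pass, since IMS can overlook 700 mg/L of acid in fermented milk.

Begin by checking whether your instrument has this overlap, as some labs' instruments don't. Run acetic acid, diacetyl, ethyl acetate and ethanol in separate vials. If diacetyl overlaps, measure 0.1 ppm of it mixed with 50 ppm acid across drift temperatures of 60–140 °C. Choose the coolest clean separation, possibly near 120 °C, because heat adds noise. A polar column is the alternative. Recheck the standards, including the ester, under your final conditions.

Then run a bacteria-only ferment with at least as much acid by HPLC as your candidates, spiking at matched pH if needed. Unless it gives clear acid peaks, use GC-IMS to rank diacetyl and HPLC to apply the 600 mg/L cutoff.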